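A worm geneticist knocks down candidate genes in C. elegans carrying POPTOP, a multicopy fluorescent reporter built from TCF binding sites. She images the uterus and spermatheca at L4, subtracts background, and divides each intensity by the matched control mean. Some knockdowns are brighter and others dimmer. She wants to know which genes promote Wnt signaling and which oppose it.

Natural targets respond to a falling nuclear POP-1/SYS-1 ratio. Losing the activator LIT-1 impairs POP-1 export, raising that ratio, yet this array brightens two- to threefold here. Stronger signaling and failed export can therefore both increase fluorescence, so direction cannot classify a gene.

Separating these causes takes two more measurements. Image gonadal GFP::POP-1, and count seam cells, normally 16 per side. Brightening with excess nuclear POP-1 and fewer cells suggests a gene that promotes signaling. Leave uncorroborated genes unclassified. Laboratories report mixed results, so check your own lit-1 response.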